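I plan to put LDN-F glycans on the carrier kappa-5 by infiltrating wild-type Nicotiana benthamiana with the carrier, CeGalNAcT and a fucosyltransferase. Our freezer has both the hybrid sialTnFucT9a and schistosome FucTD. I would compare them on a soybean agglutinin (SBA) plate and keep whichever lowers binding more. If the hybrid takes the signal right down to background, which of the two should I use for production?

Use FucTD. In this system the hybrid can abolish SBA binding while making limited LDN-F and substantial fucosylated terminal GlcNAc. SBA needs exposed GalNAc, so it reads the same whether that sugar is masked by fucose or missing altogether. Your ranking could therefore favor the poorer construct. FucTD gives LDN-F on most glycans, typically as one motif, with no detectable fucosylated terminal GlcNAc.

Here is how I would run it.

1. Mix the Agrobacterium cultures for kappa-5, CeGalNAcT and FucTD, each at a final optical density of 0.1 to 0.5. Also infiltrate a control without added fucosyltransferase, and carry it through every assay.
2. Collect apoplast fluid after five to six days.
3. Coat plates with 10 µg/mL protein and screen with 5 µg/mL SBA. Then blot with the anti-LDN-F antibody 290-2E6. A band shows that some LDN-F is present, but does not give its share of the glycans.
4. Purify the carrier, release its glycans and label them with anthranilic acid.
5. Record negative-ion MALDI-TOF spectra before and after combined digestion with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. The digestion helps separate some structures of equal mass.
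6. Look for LDN-F and for digestion-resistant fucosylated GlcNAc, which is 203 Da lighter. With core xylose and fucose, they appear at m/z 1860 and 1657, respectively.

Let the spectra settle the matter before any functional work. If neither product appears, check carrier loading and transferase activity. If the lighter peak is substantial, report that preparation as a mixture, or try FucTE and measure again. If LDN-F dominates and the lighter peak is absent, as you should expect, take FucTD into production and follow later batches by lectin and blot.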